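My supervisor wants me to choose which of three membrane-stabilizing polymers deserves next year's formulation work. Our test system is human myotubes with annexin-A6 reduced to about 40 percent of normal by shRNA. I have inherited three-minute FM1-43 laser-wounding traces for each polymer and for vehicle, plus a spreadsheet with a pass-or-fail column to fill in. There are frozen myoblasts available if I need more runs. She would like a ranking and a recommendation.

My ranking will only be as good as that pass-or-fail column. At this level of depletion, something like half the traces could drift upward or flatten too high to interpret. A polymer might turn obvious failures into ambiguous ones without saving any cells. Unless the inherited curves separate cleanly, I need new runs that follow each myotube's fate.

First I will see whether depleted myoblasts fuse. If they do not, I will start differentiation and transduce about eight hours later. I will assess knockdown by immunofluorescence in myotubes, since unfused cells would contribute to a blot.

I will plate on gridded glass, photograph the fields, log their codes, and number both targets and unwounded neighbors. Then I will wound the targets one after another in 2 mM calcium, over about one square micrometer, at a dose most scrambled controls survive.

I will take frames every one to two seconds for a few minutes, expecting control plateaus near 80 seconds. Controls with and without calcium will define repaired low plateaus and unrepaired large rises. Anything else stays undetermined.

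The decisive photograph comes one hour after wounding, when every numbered cell is scored attached or missing. An empty position counts as an outcome. My loss fraction is missing wounded cells over all wounded cells, from about 100 cells per condition across five independent experiments. I will rank the polymers by how far they bring loss from the knockdown vehicle level toward the scrambled level, with dye categories shown alongside.

This approach has not held up uniformly in other labs, so I must test it here. Unwounded neighbors should persist in every group, and clearly unrepaired traces should predict loss. A viability dye is essential, because a polymer that kept dead cells attached would win falsely. I also want a second shRNA for specificity. My recommendation will note that attachment cannot reveal slow but successful repair.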